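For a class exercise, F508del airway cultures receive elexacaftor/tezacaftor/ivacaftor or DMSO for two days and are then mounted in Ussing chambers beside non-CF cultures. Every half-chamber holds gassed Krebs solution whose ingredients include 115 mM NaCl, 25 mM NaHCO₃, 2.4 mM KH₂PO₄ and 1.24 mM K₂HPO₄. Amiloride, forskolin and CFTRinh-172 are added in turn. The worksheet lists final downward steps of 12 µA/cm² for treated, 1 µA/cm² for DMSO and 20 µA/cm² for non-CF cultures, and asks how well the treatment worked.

**How do these readings arise?**

Anions flow through open CFTR, and the inhibitor stops that flow. The downward step therefore captures CFTR activity, including any present before forskolin.

**Could the solution be concealing some rescue?**

That happens in baths missing phosphate or apical sodium, where drug-corrected F508del loses current and normal CFTR does not. This Krebs solution supplies millimolar phosphate and ample sodium at both surfaces, so the concern does not apply.

**What should be reported?**

Divide by the non-CF response as usual. Treated cultures reach 100 × 12/20 = 60%, and DMSO cultures reach 5%.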